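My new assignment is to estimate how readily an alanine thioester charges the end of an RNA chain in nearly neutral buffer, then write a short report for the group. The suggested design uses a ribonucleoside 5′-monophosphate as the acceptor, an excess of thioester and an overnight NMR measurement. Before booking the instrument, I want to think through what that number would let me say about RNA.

It would say little about RNA. With alanine ethyl thioester at pH 6.5, a 5′-monophosphate is a poor acceptor, although the chain's terminal diol is a good one. I need the plain nucleoside, which behaves much like the phosphodiesters and barely reacts at its 5′-hydroxyl.

I'll use 20 mM adenosine and 200 mM thioester in 0.5–1 M MES at pH 6.5, measuring after 18–24 hours at room temperature. Experience varies between labs, so 5′-AMP and a short RNA duplex get their own tubes in the same run.

If the usual pattern appears, I can safely write, “The 5′-monophosphate suppresses diol acylation, probably by raising the diol's pKa, and adenosine is the better model of the duplex end.” Writing “the yields demonstrate a pKa shift” would overreach, as would quoting adenosine's yield as a value for full-length tRNA.

I'll base the report on adenosine, switching to the duplex figure if the two clearly disagree or adenosine shows appreciable 5′-ester.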